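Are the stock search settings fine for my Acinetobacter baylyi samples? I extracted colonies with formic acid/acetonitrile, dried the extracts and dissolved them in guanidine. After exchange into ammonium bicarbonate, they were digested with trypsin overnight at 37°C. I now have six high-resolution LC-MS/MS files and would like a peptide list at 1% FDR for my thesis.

Yes, go ahead with the usual two missed cleavages. That setting becomes a problem when extracts like yours get only a few hot minutes with trypsin in guanidine. Long peptides with many uncut sites can then be the majority, and the search silently omits them unless you raise the allowance to around five. You removed the guanidine and digested overnight, so trypsin had the conditions and time to cut thoroughly. A higher allowance would mostly enlarge the search space for little return. Run all six files with the stock settings and filter as planned.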